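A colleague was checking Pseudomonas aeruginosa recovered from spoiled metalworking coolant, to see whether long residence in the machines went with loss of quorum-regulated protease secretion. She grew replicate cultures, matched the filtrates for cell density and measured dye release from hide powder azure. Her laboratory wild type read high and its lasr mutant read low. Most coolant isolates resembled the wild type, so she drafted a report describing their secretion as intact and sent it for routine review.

The conclusion needs different measurements. Hide digestion can persist in strains whose LasR-regulated activity has fallen sharply, and whether it does depends on strain background. Her controls establish that the assay works for one laboratory lineage, leaving the coolant isolates unresolved.

She should test fresh aliquots for both casein clearing on skim milk agar and dye release from Elastin-Congo Red, read at 495 nm after centrifugation. Sterile medium and heated filtrate will establish the background. A wild-type dilution series will turn each reading into relative activity, and thresholds should fall between proficient and deficient controls, with room for replicate scatter.

Only isolates retaining both activities should remain labeled intact. Those low on both should become reduced, despite their hide values. She should repeat mixed results and report any that persist by substrate. If elastin is unavailable, she can use milk agar alone and describe the result as caseinolytic activity.

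The evidence for this weakness is narrow and comes from clinical strains. Comparing her old and new calls will show whether it affects this industrial collection.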